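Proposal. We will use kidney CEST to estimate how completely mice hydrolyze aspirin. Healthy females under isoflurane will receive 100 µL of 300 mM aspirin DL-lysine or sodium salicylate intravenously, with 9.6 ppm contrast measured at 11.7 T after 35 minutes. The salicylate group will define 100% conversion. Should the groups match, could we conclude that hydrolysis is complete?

Review. This design treats a dose of finished product as the most that a precursor could supply to a distant site. But two compounds can be bound, carried and cleared differently. Once conversion is quick, those differences may govern the local signal more than conversion does.

Here the kidney reports both how much salicylate forms and how much gets there. Equal contrast could reflect partial hydrolysis offset by better delivery, so your ratio is liable to overstate conversion.

In fact, expect an impossible figure, around 300%. Aspirin is silent until deacetylated, yet esterases do that within minutes, and its lysine salt gives a faster rise to about 15% kidney contrast, against about 5% for salicylate. Both peak at 30–40 minutes. The ratio rests on little evidence, and weaker albumin binding by aspirin is only a possible explanation. A match would be a reason to check your dosing.

Please remove the salicylate group as the definition of full conversion. Measure aspirin and its metabolites directly by mass spectrometry in timed blood samples, quenching esterases on collection. If you retain the imaging, follow both groups for 60–70 minutes and report the curves simply as kidney contrast.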